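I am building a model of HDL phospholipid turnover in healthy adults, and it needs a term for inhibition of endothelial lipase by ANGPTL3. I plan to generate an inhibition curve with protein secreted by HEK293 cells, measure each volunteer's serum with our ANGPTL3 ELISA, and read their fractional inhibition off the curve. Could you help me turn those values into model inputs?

Change the serum input first. Your curve will describe mostly trimer, which inhibits the lipase, whereas the most abundant form in healthy human serum is full-length monomer, which probably does not. A total ELISA counts both, so it would place volunteers much too far along the curve.

1. Measure trimers on streptavidin Meso Scale Discovery plates, capturing with biotinylated clone 1G12 and detecting with ruthenium-labelled 1G12. A captured monomer has no second epitope available and gives little signal.
2. Express both the serum values and the curve's concentration axis against one verified trimer calibrator.
3. Draw everyone in the same feeding state.
4. Assay ANGPTL3/8 separately, since this complex inhibits the enzyme about as well as trimers do.
5. If you substitute a clone, spike separate serum aliquots with wild-type trimer and monomeric L124A, then fractionate by size. Both must raise total signal in different peaks, but only wild type should clearly raise the same-antibody signal.

Trimer readings have not been validated as predictors of inhibition in the body. Enter trimer and ANGPTL3/8 as the inputs, and label the resulting inhibition as a model estimate.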